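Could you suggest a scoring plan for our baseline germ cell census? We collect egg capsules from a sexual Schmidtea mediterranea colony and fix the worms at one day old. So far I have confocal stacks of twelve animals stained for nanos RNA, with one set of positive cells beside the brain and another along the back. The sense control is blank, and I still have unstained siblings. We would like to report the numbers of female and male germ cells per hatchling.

Stain the siblings for piwi-1 together with nanos, and count cells that express both. Only about 40% of the nanos-positive cells beside a hatchling's brain carry piwi-1. The others are probably somatic, so your present stacks would give a female total about 2.5 times too high. A sense control cannot reveal this, because those cells really do transcribe nanos. Your male total should be unaffected.

1. Put the two probes in separate channels and add DAPI. You need both, since piwi-1 also labels neoblasts.
2. Take confocal stacks of the anteroventral (female) and dorsolateral (male) regions. Score them separately and leave out the eyes.
3. Read each channel by itself, and accept a cell when both signals surround one nucleus in an individual section. Projections can place a neighboring neoblast on top of it.
4. Confirm that piwi-1 is clear in neoblasts at the scoring depth and in nearly all dorsolateral nanos-positive cells. If it is not, improve detection before excluding anything.
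5. Report double-positive cells per animal, and list nanos-only cells outside that total.
6. Use klf4l only if you want subpopulations, and expect cells carrying it to show piwi-1 too. It marks almost all male germ cells but just over half the female ones. Accepting either klf4l or nanos leaves the overcount intact.

To rescue your twelve existing animals, multiply each regional nanos count by the fraction coexpressing piwi-1 in that region of the siblings. Use the variation between animals to estimate uncertainty. If the new staining is impossible, multiply by 0.4 for female and 1.0 for male counts, and call the results estimates. Those factors rest on limited evidence and apply only to one-day-old sexual animals of this species, so your own measurements are preferable.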